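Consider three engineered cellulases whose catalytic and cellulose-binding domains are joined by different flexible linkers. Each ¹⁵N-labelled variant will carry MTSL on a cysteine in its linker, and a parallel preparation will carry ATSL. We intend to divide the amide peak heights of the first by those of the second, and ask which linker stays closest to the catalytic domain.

The probe rides on a mobile segment, which puts the denominator in question. The ratio I(para)/I(dia) isolates paramagnetic relaxation only when both peaks represent the same population. Splitting the reference evenly would roughly halve I(dia). ATSL splits peaks on mACP9's flexible arm, even at the strongest PRE sites, with no warning from mass spectrometry. Whatever the mechanism, ascorbate-reduced MTSL gives single, holo-like peaks there. Linkers are conceivably susceptible too. Therefore measure each MTSL cellulase, reduce it with ascorbate, remeasure, and rank the designs using references whose single, full-strength peaks overlay the probe-free spectrum.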